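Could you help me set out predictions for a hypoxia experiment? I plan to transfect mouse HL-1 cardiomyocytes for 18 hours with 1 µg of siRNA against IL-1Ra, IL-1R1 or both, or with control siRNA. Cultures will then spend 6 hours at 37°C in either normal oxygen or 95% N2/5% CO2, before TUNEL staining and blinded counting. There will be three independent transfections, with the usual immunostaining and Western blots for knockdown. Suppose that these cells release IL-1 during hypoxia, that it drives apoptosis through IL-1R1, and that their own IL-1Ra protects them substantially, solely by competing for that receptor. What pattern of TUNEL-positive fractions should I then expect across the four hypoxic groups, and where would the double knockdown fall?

I start with what TUNEL detects, which is broken DNA, whatever broke it. Hypoxic necrosis and transfection injury can contribute, while detached cells escape counting. Background damage should be similar across groups given equal total siRNA, and the normoxic cultures will reveal transfection toxicity. Only heavy, unequal detachment would reorder the groups, which seems unlikely over six hours and would show in the total nuclear counts.

Could leftover receptor mislead me? IL-1 can signal through few receptors, and the knockdown has only 18 to 24 hours to work. Removing IL-1Ra could therefore still raise death somewhat in the double knockdown. To erase the rescue, though, the remaining receptors would have to support almost full signalling. Substantial protection by a competitive antagonist suggests that the response is sensitive to receptor occupancy, so a good knockdown should reduce it. The blots and the IL-1R1-only group will check this.

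If IL-1 played no part, I would see four similar hypoxic values. If IL-1Ra protected independently of the receptor, its loss would still add considerable death despite effective receptor knockdown.

Under your assumptions, I expect the highest TUNEL-positive fraction with IL-1Ra knockdown, an intermediate fraction with control siRNA, and the lowest with IL-1R1 knockdown. The double knockdown should fall at or slightly above IL-1R1 knockdown alone, below control and well below IL-1Ra knockdown, because losing a competitor matters little once its receptor is gone. Both low groups may remain above normoxic levels, and I would not read a small gap between them as receptor-independent protection.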